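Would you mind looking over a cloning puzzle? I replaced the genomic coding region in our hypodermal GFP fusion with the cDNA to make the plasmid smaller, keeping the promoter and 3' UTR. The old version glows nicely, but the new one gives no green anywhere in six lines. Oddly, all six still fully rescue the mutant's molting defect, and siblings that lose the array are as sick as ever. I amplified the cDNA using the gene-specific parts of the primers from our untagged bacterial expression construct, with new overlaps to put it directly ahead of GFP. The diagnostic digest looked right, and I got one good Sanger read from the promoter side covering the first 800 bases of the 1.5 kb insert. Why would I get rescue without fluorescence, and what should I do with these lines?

My bet is that the cDNA still has its stop codon. The reverse primer for an untagged expression construct would normally include one, so the worms would make normal, untagged protein and never translate GFP. That explains the full rescue, and neither your digest nor your 800-base read would have caught it.

Look at the reverse primer sequence now, remembering that the stop will appear as its reverse complement, just where the gene-specific part meets the overlap. While you're there, check the reading frame into GFP, since a frameshift at that junction is the next likeliest cause, whether from the design or a faulty oligo. A mutation within GFP comes third, mainly if you amplified the backbone by PCR. Whole-plasmid sequencing will distinguish all three and cover the 700 bases you haven't seen. A Sanger read running backward from about 100 bases inside GFP will also settle the junction.

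Remove the stop or restore the frame by site-directed mutagenesis, or reassemble with a corrected primer, keeping whatever linker the working fusion had. If GFP is mutated, swap in the copy from the old plasmid. Sequence the result and reinject at the same concentration as before.

If the sequence is perfect, the likely explanation is lower expression from losing the introns, since rescue can need far less protein than imaging does. Look at high magnification in larvae at several points in the molting cycle, because many molting genes oscillate, or try an anti-GFP western. The fix then is to put back the native introns, starting with all of them. A GFP with synthetic introns can raise general expression, but won't replace an enhancer in a native intron. The genomic fusion remains good for imaging in the meantime.

Freeze two of the six lines and let the rest go. If the stop is there, label them as untagged, and they are useful evidence that this isoform is sufficient for rescue under your promoter. They can't tell you about localization or whether the fusion is functional, so repeat the rescue with the corrected construct.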